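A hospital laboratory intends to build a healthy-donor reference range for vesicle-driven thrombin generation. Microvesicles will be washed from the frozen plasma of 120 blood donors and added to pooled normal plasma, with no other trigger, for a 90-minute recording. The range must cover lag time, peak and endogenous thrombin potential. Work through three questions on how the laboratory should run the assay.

**1. Most people would first leave out corn trypsin inhibitor (CTI) to help the weak signal. Is that enough?**

No. The pool's tissue factor pathway inhibitor (TFPI) still damps the trigger, and most healthy donors' curves will not return to baseline. They give no thrombin potential and an overestimated peak, while lags beyond roughly 20 minutes repeat poorly. Excluding them would leave a range built on the most active donors.

**2. Which conditions give complete curves?**

Preincubate CTI-free pooled plasma with inhibitory anti-human TFPI antibody, and use it in calibrator wells too. A working dose for one C-terminal antibody is 100 µg/mL for 15 minutes at 37°C. Both changes are needed, because curves remain unfinished after blockade if CTI is present. Leave out added phospholipid, which would shrink or erase differences between donors and the patient groups later compared with them.

**3. What should be checked before the full run?**

Performance with a different pool or antibody is not assured. Put a vesicle-free blank beside the weakest sample, both in treated plasma. When the blank is flat and the sample finishes, fix those conditions and measure all 120 donors.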